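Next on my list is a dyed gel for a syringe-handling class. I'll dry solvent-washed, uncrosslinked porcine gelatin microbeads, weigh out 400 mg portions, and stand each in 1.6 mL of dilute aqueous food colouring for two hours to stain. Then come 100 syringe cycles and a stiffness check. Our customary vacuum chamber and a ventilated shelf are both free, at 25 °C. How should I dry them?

I'm choosing a treatment for particles that will later get only a short burst of mixing. That can matter, because drying can slow rewetting, and particles that are still dry inside the mixer may miss their chance to join. Unheated high vacuum slows gelation of these beads, probably in that way, which is why immediate mixing calls for 24 hours of air-drying at 25 °C and about 25% relative humidity.

But the trouble requires hydration to be unfinished when shear begins. My beads will have spent two hours in what is essentially water, twice the rest that vacuum-dried powder needs, so the drying route should make little difference to stiffness. I'll use the chamber as usual, dry to stable mass, then stain and mix as written.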